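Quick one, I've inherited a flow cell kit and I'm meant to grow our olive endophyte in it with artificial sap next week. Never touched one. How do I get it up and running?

Start with a water run this week to find leaks. Connect the medium bottle, peristaltic pump, bubble trap, flow cell and waste in that order. If the channels are open, attach a #1.5 coverslip with silicone and cure overnight.

Autoclave compatible parts. Otherwise, disinfect with 0.5% hypochlorite for two hours, flush thoroughly with sterile water, then run sterile sap overnight.

Stop the pump, clamp upstream and inject about 250 µL of culture at OD600 0.05 per channel. Leave it coverslip down for one to two hours, then turn it over, unclamp and run at about 3 mL per hour for standard 1 by 4 mm channels. Image daily, keeping one channel uninoculated.

Allow 75 mL per channel daily, and keep the sap at growth temperature, because cold medium releases biofilm-stripping bubbles.

Xylem bacteria can attach poorly to bare glass in sap. If few cells stick despite longer settling and slower flow, test whether a carboxymethyl cellulose-dopamine coating, which mimics the vessel wall, helps your strain.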